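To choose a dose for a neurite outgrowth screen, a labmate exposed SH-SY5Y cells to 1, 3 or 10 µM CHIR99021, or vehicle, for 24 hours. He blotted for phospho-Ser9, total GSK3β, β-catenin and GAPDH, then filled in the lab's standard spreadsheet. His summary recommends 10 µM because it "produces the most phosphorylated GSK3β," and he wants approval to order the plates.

Most people would first rank doses by phospho/total, as his spreadsheet does. But 10 µM CHIR99021 for 24 hours lowers GSK3β protein in these cells besides inhibiting it, which can inflate that ratio without adding phosphorylated protein. Before ordering, he should express each band as (band/GAPDH) relative to vehicle and display both ratio components. He should shortlist doses by β-catenin increases beyond vehicle variation, with even GAPDH, and allow total GSK3β to drop. The loss at each dose is uncertain, so he should measure it in independent repeats.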